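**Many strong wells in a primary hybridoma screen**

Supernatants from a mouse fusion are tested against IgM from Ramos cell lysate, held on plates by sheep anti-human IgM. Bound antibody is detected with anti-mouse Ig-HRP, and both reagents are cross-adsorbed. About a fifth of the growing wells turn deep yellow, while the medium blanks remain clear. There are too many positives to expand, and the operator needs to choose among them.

Rescreen with protein G-HRP on plates coated with F(ab')2 anti-human IgM. Protein G passes over IgM but would bind whole sheep IgG, hence the fragment.

Despite adsorption on mouse Ig, the capture serum may hold mouse IgM directly. Intense color with anti-mouse Ig can therefore reflect antibody class alone, and raising the cutoff will not help.

Give priority to wells that score in both assays and go blank without lysate. Isotype the others before discarding possible weak IgGs. How often antisera do this is unknown, so challenge each lot with nonspecific mouse IgM in lysate-free wells.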